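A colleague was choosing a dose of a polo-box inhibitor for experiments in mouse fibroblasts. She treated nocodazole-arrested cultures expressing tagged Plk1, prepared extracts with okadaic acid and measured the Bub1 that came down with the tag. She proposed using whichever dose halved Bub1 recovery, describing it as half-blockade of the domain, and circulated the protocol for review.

Choose the dose using phosphorylated PBIP1/CENP-U, which Plk1 primes itself. Bub1 recovery can halve without competition, even with these additives, probably because its priming kinase, Cdk1, loses activity.

Normalize background-subtracted phospho-PBIP1 to precipitated bait, and take one minus the treated-to-vehicle ratio as apparent inhibition. Shorten treatment if phospho-PBIP1 declines in the input. Repeat with a Plk1 mutant verified to resist the inhibitor while binding phosphopeptide, since losses from it are indirect or off-target. Experience varies among laboratories, so check both partners on that mutant in these fibroblasts.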